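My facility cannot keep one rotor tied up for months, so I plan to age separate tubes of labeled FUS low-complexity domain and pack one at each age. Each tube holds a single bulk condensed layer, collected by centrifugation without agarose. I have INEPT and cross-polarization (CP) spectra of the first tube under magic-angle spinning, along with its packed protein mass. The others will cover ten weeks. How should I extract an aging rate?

Most people would begin by fitting INEPT per milligram to a decay and giving CP the same rate constant. Even in a bulk layer, however, INEPT can rise and narrow while solid is present. The leftover liquid protein probably tumbles faster, which makes transfer more efficient.

Report an early CP slope and a separate, unconstrained INEPT trajectory. Follow one fresh tube closely for two days, assuming that its first spectrum may already contain solid. Keep the late tubes even if CP has flattened, since INEPT may still be increasing. Compared with dispersed droplets, anticipate slower CP growth, hardly any dip, and a smaller rise.

That rise must exceed about 10% session uncertainty plus packing variation, so prepare replicates. For each, measure the transverse relaxation times T2H and T2C, then multiply area per milligram by exp(tH/T2H + tC/T2C), using your total proton and carbon transfer delays. This estimates the relative mobile population.

The evidence is narrow and other groups' findings vary, so verify the trend in your tubes. Confirm that the layer persists, and check supernatant gels for cleavage or released protein.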